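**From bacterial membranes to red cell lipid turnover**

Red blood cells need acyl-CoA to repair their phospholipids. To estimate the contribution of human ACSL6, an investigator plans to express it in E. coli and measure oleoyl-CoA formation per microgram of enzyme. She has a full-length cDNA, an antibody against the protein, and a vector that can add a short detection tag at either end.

Tag the N-terminus and place a stop codon directly after the final native residue. Although the C-terminus lies conveniently far from the predicted membrane anchor, a tag there can cost about nine-tenths of the activity obtained with N-terminal tagging. The remainder still yields convincing curves, so even published constants from such constructs cannot be assumed native. Evidence for this penalty is limited, and laboratories differ. Test it by expressing both tagged forms and untagged ACSL6 separately, then comparing background-subtracted rates per amount of enzyme. Where they differ, rely on the untagged form.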